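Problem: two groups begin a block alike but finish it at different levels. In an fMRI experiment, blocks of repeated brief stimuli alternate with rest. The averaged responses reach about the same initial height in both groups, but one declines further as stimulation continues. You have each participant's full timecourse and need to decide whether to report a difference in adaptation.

Inspect the rest period first. Stimulus undershoots build up within blocks, so a deeper undershoot can produce a larger decline without extra adaptation.

For 20-s blocks and rests, compute percent change from a stable 4-s prestimulus baseline. Average seconds 4–6 (transient), 12–20 (sustained) and 26–30 (offset). Match participants across groups on offset, then repeat the sustained comparison.

If the groups still separate despite comparable transients and offsets, adaptation is more plausible. If they converge, leave the question open, because matching can also discard a real effect.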